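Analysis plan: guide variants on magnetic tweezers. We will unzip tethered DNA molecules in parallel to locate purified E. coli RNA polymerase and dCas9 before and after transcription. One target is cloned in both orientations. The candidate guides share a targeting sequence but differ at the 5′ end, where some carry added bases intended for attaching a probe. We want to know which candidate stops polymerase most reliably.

Most people would confirm saturated binding and treat added bases as harmless, or as extra obstruction. However, an unpaired 5′ tail increases PAM-distal read-through. Polymerase rezips the bubble, and the tail probably helps the RNA–DNA hybrid start peeling, whatever the initial occupancy.

1. We will classify guides by 5′ pairing. Plain guides should pass roughly two polymerases in five, and tailed or terminally mismatched guides more. Six- or seven-nucleotide inverted repeats that pair with the displaced strand should pass roughly one in ten. We will include such a bridging guide alongside plain and noncomplementary-tail controls.

2. Because the tail effect rests on one in vitro control, a pilot will estimate its size. At 80% power and two-sided 5% significance, separating 40% from 60% needs about 100 collisions per guide, and 40% from 50% about 390. We will replicate across chambers.

3. We will stall polymerase, bind dCas9, wash, chase, quench and unzip. Chase time and GreB stay fixed, since GreB itself raises read-through substantially.

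4. In each chamber, we will record the initial fractions with both proteins (B), polymerase only (A), dCas9 only (C) and neither (N). We will separately measure spontaneous loss probabilities for polymerase (r) and for dCas9 with each guide (d).

5. After chasing, U is the fraction with polymerase over 60 base pairs upstream of the target, and F is the fraction that is bare or has polymerase downstream. To exclude apparent passage without collision, we will calculate:

c = 1 − U/[(A + B)(1 − r)]

q = c(1 − r) + r

Read-through = (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)]

Eviction followed by stalling counts as removal without read-through.

6. We will check that PAM-proximal read-through stays near zero, that bulk run-off assays agree, and that bridging removes the PAM-distal force dip in most traces.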